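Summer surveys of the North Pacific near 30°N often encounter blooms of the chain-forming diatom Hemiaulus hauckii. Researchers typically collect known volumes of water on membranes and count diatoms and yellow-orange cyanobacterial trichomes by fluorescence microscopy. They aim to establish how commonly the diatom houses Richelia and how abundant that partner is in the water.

**Why can this procedure miss almost the entire association?**

It depends on the symbiont looking different from its host. In these blooms Richelia may share the chloroplasts' red fluorescence, and optical interference from the membrane conceals it. A population that is almost fully occupied can thus appear vacant.

**Which observations give a trustworthy estimate?**

Keep the membranes for host abundance, and net living chains at each station. Count cells from many chains in seawater on glass, then squash them slightly to separate their contents. With red emission visible, identify Richelia by its trichome and terminal heterocyst. Only dispersed cells can be negative, and unreadable ones are tallied apart. Prevalence is positives divided by cells scored. Heterocysts per litre is prevalence × heterocysts per positive cell × hosts per litre.

**When are membranes alone sufficient?**

They suffice where symbionts are orange and membranes, intact cells and crushed cells agree. Check this at the first station and in each new water mass. The evidence comes from one region, so measure the ratios locally.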